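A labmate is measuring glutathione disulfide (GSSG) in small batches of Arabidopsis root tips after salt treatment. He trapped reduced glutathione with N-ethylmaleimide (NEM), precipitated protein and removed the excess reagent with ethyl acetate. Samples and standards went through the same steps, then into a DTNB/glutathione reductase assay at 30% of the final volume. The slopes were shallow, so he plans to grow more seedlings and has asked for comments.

He should change the solvent before growing anything. Ethyl acetate can suppress nearly nine tenths of the cycling rate at this extract fraction, probably because it dissolves in the aqueous layer and reaches the reductase. His matched standards guard against bias, but they cannot recover lost signal. Dichloromethane would still cost about half the rate, and chloroform somewhat more.

Octanol barely enters water and leaves about 95% of the activity. He should shake 150 µL of acid supernatant with 750 µL of 1-octanol for two minutes, spin for 30 seconds at 10,000 × g and discard the top layer. Three such rounds remove about 99% of the NEM, with no evaporation. He can then neutralize and assay, still processing standards alongside the samples.

The evidence is narrow and does not cover roots, so he should check spike recovery and compare a processed standard with GSSG in plain buffer. If it remains slow, testing acid alone, acid plus solvent, and both with NEM will locate the cause.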